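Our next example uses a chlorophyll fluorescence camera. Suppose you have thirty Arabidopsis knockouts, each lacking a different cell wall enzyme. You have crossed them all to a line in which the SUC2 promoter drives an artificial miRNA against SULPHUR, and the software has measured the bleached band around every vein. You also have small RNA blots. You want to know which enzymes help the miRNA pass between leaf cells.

However precise your camera, those bands partly reflect phloem delivery through primary plasmodesmata, which can hide faulty secondary ones. So change the source. Express the miRNA from the epidermal ATML1 promoter, and it must cross secondary plasmodesmata to bleach the mesophyll. Look for partly regreened blades, ideally with SULPHUR still silenced in the epidermis. And don't reject a knockout for a weak blot. Divide its mesophyll miRNA level by its epidermal level, and compare with the parental reporter. A lower ratio suggests impaired movement, even when there is less miRNA overall.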